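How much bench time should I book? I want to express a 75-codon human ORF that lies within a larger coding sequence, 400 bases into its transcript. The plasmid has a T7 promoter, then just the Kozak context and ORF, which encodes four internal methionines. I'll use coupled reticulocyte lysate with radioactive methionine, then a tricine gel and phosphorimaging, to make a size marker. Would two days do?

Tiny proteins often carry too little label, but four internal methionines are ample.

What could stretch the schedule is using a start codon stripped of its upstream sequence, since recognition sometimes depends on that region. In cells given such a plasmid, ribosomes can slip past the start, and getting a band may mean recloning with the native leader, upstream AUGs included.

You are translating in lysate, however. There the long leader's unexplained advantage can actually reverse, and a short template can work even when it fails in cells. You have no reason to allow time for extra constructs.

Book the two days. Run the reaction and the usual no-DNA control on the first morning, run and dry the gel that afternoon, and scan after an overnight exposure.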